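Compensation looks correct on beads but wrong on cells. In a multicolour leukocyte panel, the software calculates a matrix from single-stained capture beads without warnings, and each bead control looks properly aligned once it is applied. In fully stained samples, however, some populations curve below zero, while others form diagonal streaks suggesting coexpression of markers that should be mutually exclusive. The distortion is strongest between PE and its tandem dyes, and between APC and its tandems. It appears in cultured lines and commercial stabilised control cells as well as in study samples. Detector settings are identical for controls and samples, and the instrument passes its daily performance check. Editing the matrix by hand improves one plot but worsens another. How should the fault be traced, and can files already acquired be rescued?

The likeliest fault is that the bead controls do not have the same spectra as the dyes on the cells. A matrix will always align the controls it was calculated from, so that check proves little. Distortion across such different samples points to controls or reagents.

There are three causes to consider, in this order:

- The controls and samples received different reagents or handling. Tandems vary between lots and change with light, heat and fixation. Use the same antibody vials for both, with identical fixation and time before acquisition.

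- The beads themselves misrepresent spillover on cells. Use single-stained cells for the affected dyes, with positives on scale and at least as bright as the samples, and negatives of matching autofluorescence.

- Tandems are degrading in the cocktail or on cells, producing false PE or APC signal. Mix cocktails fresh, stain cold and dark, wash out fixative after 15 to 20 minutes and acquire promptly. Replace suspect vials.

To separate these, stain beads and cells singly with each PE and APC family reagent, process them exactly like samples, and apply the old matrix. If both now look wrong, the original controls were mismatched. If only cells do, suspect a bead effect or degradation on cells, the latter worsening when tubes are reread a few hours later. If both look right, compare fresh and stored cocktail. Check medians on biexponential axes, since symmetrical spread around zero is normal and cannot be compensated away.

Existing files can often be rescued, because conventional digital FCS files normally retain uncompensated values. Discard the hand edits, calculate a new matrix from cell controls using the original lots, handling and settings, and apply it to copies. Validate it on mutually exclusive markers and fluorescence-minus-one controls. Off-scale signals and degradation that varied between tubes or cell types cannot be reliably corrected. In those files, report only unaffected markers, and move persistently troublesome markers to non-tandem dyes for future runs.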